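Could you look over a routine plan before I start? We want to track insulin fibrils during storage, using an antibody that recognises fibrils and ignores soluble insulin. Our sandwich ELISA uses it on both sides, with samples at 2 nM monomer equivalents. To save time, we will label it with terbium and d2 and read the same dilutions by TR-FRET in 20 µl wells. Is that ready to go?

Interference from soluble insulin would be most people's question, and your antibody's selectivity answers it. I'd pause over keeping a concentration while changing the detection format. When washing is dropped and the signal comes to depend on two labels sitting close together, the detection limit can rise enormously, probably because useful pairs are rare and free label stays in the well.

Recombinant huntingtin aggregates show how large the gap can be. The MW8/MW8 pair detects picomolar amounts by washed electrochemiluminescence, but its TR-FRET range is about two logs starting near 40 nM, so one works at several hundred nanomolar. Those numbers needn't hold for insulin, but I suspect that your 2 nM could read blank, giving an unchanging trace that you might take for stability.

Run one plate first. Titrate fibrils twofold from a few micromolar down to 2 nM, scaling the antibodies to keep their recommended concentrations in 20 µl. Take the blank mean plus three standard deviations as your limit. Start high in the proportional region, with the smallest expected remainder several times above that limit. If you can't supply that much fibril, keep the ELISA.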